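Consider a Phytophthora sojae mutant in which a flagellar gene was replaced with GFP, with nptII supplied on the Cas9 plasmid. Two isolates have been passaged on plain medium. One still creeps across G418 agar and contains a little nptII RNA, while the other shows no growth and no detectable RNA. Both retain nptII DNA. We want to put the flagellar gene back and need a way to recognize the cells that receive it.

Colonies on G418 have two sources, so their expected number is approximately N × (t + b). Here N counts viable protoplasts, t is the fraction newly transformed, and b is the fraction surviving through old nptII. Because t is tiny, even slight residual expression can make b dominate. Complete silencing makes b negligible although the DNA remains, and fresh nptII still confers resistance. Therefore, transform the second isolate with fresh nptII and select on G418. Evidence is limited, so first verify that its plasmid-free protoplasts regenerate well without drug but give no colonies with it.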